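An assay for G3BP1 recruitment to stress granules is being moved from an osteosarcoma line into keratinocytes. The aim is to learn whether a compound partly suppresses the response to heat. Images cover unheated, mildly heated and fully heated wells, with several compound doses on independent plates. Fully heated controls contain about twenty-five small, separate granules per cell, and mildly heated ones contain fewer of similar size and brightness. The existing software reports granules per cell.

Start from what the camera records. Suppose a cell has N granules of mean area a, with mean fluorescence I per unit area. The signal in granules is approximately

S = N × a × I.

Comparing a treated cell with a control at similar expression gives

S′/S = (N′/N) × (a′/a) × (I′/I).

A count captures only the first factor. When cells gather the protein into one or two large bodies, that factor stays near one during partial inhibition, while the other two fall. One must then measure total area and granule-to-cytoplasm intensity, even if counts distinguish the controls.

These keratinocytes, however, form many separate granules, and a weaker stimulus changes their number while leaving size and brightness similar. The last two factors are near one, so

S′/S ≈ N′/N.

The existing count is therefore a suitable readout, and the analysis proceeds as usual.

1. Overlay the detected objects on control images to confirm that individual granules are found, then fix the settings.

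2. Count granules in each cell, including zeros, and take the mean for each well.

3. Express the separation of fully heated and unheated controls as (median₁ − median₂)/√(MAD₁² + MAD₂²), with MAD equal to 1.4826 times the median absolute deviation across wells. The mildly heated wells should fall between them.

4. Confirm that the sampling time suits keratinocytes, since the response may develop at a different pace in a new line.

5. Compare each dose with vehicle, both with and without heat, using independent plates as replicates. Check cell numbers for toxicity.

A dose-dependent fall in granules per cell, without cell loss, then supports reduced recruitment at that time point.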